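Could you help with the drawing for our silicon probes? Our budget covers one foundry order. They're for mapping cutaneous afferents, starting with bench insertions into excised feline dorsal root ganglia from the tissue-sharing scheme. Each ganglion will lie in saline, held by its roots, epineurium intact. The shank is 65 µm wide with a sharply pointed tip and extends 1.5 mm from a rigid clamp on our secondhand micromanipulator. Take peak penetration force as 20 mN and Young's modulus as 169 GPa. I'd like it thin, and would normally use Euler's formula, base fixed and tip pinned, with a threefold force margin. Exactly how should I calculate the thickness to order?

Euler's formula suits a slender silicon shank, and your rigid clamp justifies a fixed base. The critical load is P = π²EI/(KL)², with I = wt³/12 for bending through the thickness. The important choice is K. The usual pinned-tip value of 0.7 comes from situations such as insertion into a brain supported by the skull, where the tip catches in tissue that holds it laterally.

Your sharp tip may catch in the epineurium, but that only pins it to the ganglion. A rounded ganglion held by its roots in saline can roll or swing sideways, carrying the tip with it, while the load builds before puncture. Useful restraint needs a lateral stiffness of at least the order of P/L, which is 40 N/m at your 60 mN design load. As an illustration, roots spanning 10 mm under 10 mN of tension would supply only about 4 N/m. Those mounting figures are guesses, but nothing in your setup ensures enough restraint, so the tip should be treated as free, with K = 2.

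Rearranging gives t = [12P(KL)²/(π²Ew)]^(1/3). With P = 0.060 N, L = 1.5 × 10⁻³ m, E = 169 × 10⁹ Pa and w = 65 × 10⁻⁶ m, the thickness is 39.1 µm. Using K = 0.7 would give 19.4 µm, and that shank would buckle at only about 7 mN if its tip could move. Your threefold margin cannot absorb this roughly eightfold loss of buckling load.

At 40 µm, the critical load is about 64 mN. Thickness remains the weaker bending direction, and the axial stress in the shank at penetration is only about 8 MPa, so crushing is no concern.

The pinned-tip design carries a real risk of breaking before penetration, which you cannot afford with one order. Calculate it as fixed and free, and specify 40 µm as the minimum finished thickness, with the foundry's tolerance added above that.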